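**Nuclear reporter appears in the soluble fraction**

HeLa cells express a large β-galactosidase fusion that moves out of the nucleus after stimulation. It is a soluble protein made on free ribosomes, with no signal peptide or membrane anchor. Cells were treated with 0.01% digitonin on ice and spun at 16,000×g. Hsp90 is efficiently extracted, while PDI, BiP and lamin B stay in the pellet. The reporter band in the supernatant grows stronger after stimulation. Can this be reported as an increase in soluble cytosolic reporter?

The usual approach is to read the digitonin supernatant as cytosol, and its flaw is that 16,000×g leaves small transport vesicles in suspension. That matters for proteins that enter the ER, because they can travel inside those vesicles and look cytosolic without having crossed a membrane. PDI and BiP largely stay in the ER and can miss this. For such proteins, the signal is an upper bound until checked by a 100,000×g spin, a vesicle marker such as ERGIC-53, and protease or antibody accessibility.

This reporter, however, has no signal peptide or membrane anchor. It does not enter the secretory pathway, so the vesicles do not carry it and add nothing to its band. The usual reading is right, and no further spin is needed.

Quantify both fractions within the linear range of the blot and correct for cell equivalents. Calculate supernatant / (supernatant + pellet), then compare stimulated and resting cells across independent replicates. Keep Hsp90 and lamin B as your controls for extraction and nuclear carryover, and report the increase.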